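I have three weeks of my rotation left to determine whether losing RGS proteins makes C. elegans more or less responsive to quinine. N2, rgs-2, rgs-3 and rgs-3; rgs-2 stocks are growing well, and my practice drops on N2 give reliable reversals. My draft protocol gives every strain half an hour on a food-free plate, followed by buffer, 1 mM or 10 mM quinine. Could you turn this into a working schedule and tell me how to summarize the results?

Expand the half-hour wait into a series. By 30 minutes the singles have typically passed from defective to hypersensitive, but the double takes around 45 to 60. Your draft could label it insensitive shortly before it becomes unusually sensitive.

In week one, practice staggering transfers so that separate plates come due at 10, 30, 45 and 60 minutes. Every time needs all four strains, including N2, whose avoidance fades with fasting.

In week two, test your three solutions at each time, collecting at least 40 worms per condition over three days. Place drops ahead of advancing animals and allow four seconds from contact for reversal. Effects under about 20 percentage points will need more worms. For each dose, graph the mutant fraction minus the time-matched N2 fraction, and test whether genotype interacts with time.

In week three, add later points if a curve has not leveled off, and verify your chosen testing times on fresh worms, since the timings above are only provisional. Attach a dose and time off food to every conclusion.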